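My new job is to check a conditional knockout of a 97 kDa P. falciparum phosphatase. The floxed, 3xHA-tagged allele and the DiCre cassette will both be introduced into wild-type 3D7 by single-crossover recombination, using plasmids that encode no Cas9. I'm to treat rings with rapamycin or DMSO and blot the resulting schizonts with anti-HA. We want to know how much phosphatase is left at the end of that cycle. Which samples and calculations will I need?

The normal approach is to identify the target by comparison with the parent, and its weakness is that any other HA protein introduced during editing looks specific too. That matters with pDC2-type Cas9-3xHA plasmids, where Cas9 can persist after selection and give bands near 168 and 95 kDa. The lower one can make a complete knockout of a protein this size look partial.

This line, though, will be built from wild-type parasites without ever receiving Cas9. The phosphatase will be its only HA-tagged protein, so the parent is an adequate control and I can follow the ordinary procedure.

First, I'll confirm integration by PCR. I'll then synchronise the line, split one ring culture, and treat half with rapamycin and half with the same volume of DMSO. The parent will grow alongside them.

Second, I'll harvest all three as schizonts, checking smears so that a difference in stage doesn't pass for a difference in protein. Part of each harvest will go to a PCR that distinguishes the intact locus from the excised one.

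Third, I'll load equal parasite numbers and probe for HA and for a loading control such as aldolase, keeping the exposures below saturation. The band near 97 kDa that appears in the DMSO lane and is missing from the parent is the phosphatase.

Fourth, I'll subtract local background and divide each phosphatase signal by its aldolase signal. Dividing the rapamycin value by the DMSO value and multiplying by 100 gives the percentage remaining. I'll repeat this with independently treated cultures.

If some of that band survives rapamycin, I'll count it as remaining phosphatase and report the percentage together with the excision PCR.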